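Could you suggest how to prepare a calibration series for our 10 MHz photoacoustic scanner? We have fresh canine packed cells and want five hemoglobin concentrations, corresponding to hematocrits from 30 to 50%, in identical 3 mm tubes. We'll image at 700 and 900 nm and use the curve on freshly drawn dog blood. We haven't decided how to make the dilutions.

The preparation will decide whether your absorber stays inside particles, as it is in your unknowns. Standards with the right amount in the wrong physical state can give the wrong response, possibly because they scatter light differently.

Diluting with water would burst some red cells, more at greater dilutions. I suspect those standards would read too low, making you overestimate hemoglobin in fresh blood, though this needs checking with canine cells at 10 MHz.

Matching total hemoglobin isn't sufficient. In concentrated human blood, each percent of lysis costs about one percent of the apparent total. So dilute gently with the donor's plasma or isotonic saline, never freeze the tubes, and match saturation. Confirm each standard's spun hematocrit and check that its supernatant isn't red. To test your scanner's sensitivity, replace 20% of one spare standard with its own lysate and compare readings.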